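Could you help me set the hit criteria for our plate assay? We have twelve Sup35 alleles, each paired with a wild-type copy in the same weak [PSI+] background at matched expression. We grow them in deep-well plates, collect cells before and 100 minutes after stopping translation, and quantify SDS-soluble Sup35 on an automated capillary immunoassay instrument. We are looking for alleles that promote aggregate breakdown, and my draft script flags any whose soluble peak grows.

Change that rule, because it can discard real hits. Without synthesis, weak-variant aggregates continue consuming monomer, so an active allele may only keep the peak from shrinking.

Include an all-wild-type strain on every plate. Split at least five cultures per strain between cycloheximide with and without 3 mM guanidine hydrochloride, an Hsp104 inhibitor. Compute each after/before peak ratio. Flag alleles whose ratio without guanidine is significantly above wild type's, whether or not it passes 1. Keep only those whose decline returns with guanidine, with statistical support, since that argues against a mutant that simply cannot join aggregates.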